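Skimming a ranking of protein interaction predictors, I'd have taken the most accurate for the best at finding partners. But it may just favour proteins that bind themselves, a much safer bet. Those pairs need scoring separately.

Eyeblink training sets a similar trap. Stray eyelid movements form more of the detected responses in mice that learn weakly, so they seem to mistime their blinks. Comparing blinks of similar size helps. Each score absorbs a trait nobody meant to measure.

Now for my own job.

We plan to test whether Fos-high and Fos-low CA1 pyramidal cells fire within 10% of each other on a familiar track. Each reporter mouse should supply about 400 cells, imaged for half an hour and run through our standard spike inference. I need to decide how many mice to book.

That calculation treats an indirect score as equally fair to both groups, and if another trait feeds it, replication only sharpens a biased answer. Signal per spike is my counterpart of easy guesses or stray movements. I could end up confidently declaring equivalence while Fos-high cells fire more.

In slices, induced cells give smaller transients per spike despite similar kinetics and excitability, so standard inference probably undercounts them. No borrowed correction will do. I'll book calibration mice first, image triggered spikes and bursts in both types, and obtain the high-to-low ratio of integrated signal per spike. Given roughly linear responses, I'll divide the in vivo ratio of integrated signal per second by it, and size the cohort using both ratios' uncertainty across animals.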